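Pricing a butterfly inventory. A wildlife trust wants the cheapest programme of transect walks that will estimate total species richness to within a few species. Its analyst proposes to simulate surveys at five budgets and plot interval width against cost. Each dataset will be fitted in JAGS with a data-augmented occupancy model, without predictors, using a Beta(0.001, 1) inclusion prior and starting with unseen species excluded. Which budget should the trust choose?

A hasty cost curve could credit the largest budgets with precision that comes from stuck chains, or reject them as needing still more walks. Under these settings, richness R-hat is worst when surveys miss almost nothing, so the expensive end needs the closest convergence checks. Longer runs are no assured escape.

Before plotting, revisit every fit with richness R-hat persistently above 1.1. Run one further chain with unseen species initially included and an unchanged burn-in, then list richness frequencies by chain. Assess the community-level occupancy and detection parameters independently of richness. Accept the width, noting its R-hat, when those parameters converge and all chains settle close to the observed count with only short departures. When chains dwell at different values or reflect their starts, record the width as unresolved. Refitting with the inclusion indicators summed out might help, but needs the same scrutiny.

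Show the unresolved share at every budget. Also show the share of species missed, since beyond roughly 15–20% estimates become wide and often inflated. The trust should fund the cheapest programme that consistently meets its target on intervals that pass these checks.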